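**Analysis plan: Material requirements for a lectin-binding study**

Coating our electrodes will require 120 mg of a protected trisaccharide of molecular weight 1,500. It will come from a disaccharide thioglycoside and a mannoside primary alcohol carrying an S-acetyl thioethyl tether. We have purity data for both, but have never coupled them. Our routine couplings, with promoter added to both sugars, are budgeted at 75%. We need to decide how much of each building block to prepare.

The budget depends chiefly on addition order. The tether is a thioester that the promoter probably attacks, so our routine procedure could deliver almost nothing. We will activate the donor first instead of preparing extra stock to cover that loss.

**Pilot.** We will stir donor alone (0.1 M, dry dichloromethane, 4 Å sieves) for 30 minutes. At −78 °C, we will add AgOTf (3 equivalents) and, five minutes later, p-toluenesulfenyl chloride (strictly 1.0 equivalent). Acceptor (0.9 equivalent) goes in only after TLC shows complete donor consumption. We will warm to −20 °C over an hour, quench with diisopropylethylamine on completion, filter and purify. Only material with the correct mass and S-acetyl NMR signals will count.

**Calculation.** Moles of acceptor equal target mass ÷ (product molecular weight × fractional yield). Although around 70% is possible, we will provisionally assume 50%, giving 120 ÷ (1,500 × 0.50) = 0.16 mmol of acceptor and about 0.18 mmol of donor.

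**Decision.** Precedent is slim, so the pilot's isolated yield will replace that assumption before we commit our stock.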